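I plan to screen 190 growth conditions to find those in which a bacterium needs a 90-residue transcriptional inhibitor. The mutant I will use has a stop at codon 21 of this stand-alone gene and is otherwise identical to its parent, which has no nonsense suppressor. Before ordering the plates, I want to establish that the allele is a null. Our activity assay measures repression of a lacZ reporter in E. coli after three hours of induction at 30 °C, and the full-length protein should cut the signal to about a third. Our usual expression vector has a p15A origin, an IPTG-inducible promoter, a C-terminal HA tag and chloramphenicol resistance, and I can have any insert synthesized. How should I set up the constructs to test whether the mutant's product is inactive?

My first thought is to compare the full protein with a synthesized fragment encoding residues 1 to 20. Such a short peptide would probably be inactive, but is it all that the mutant makes?

The mutant's message still carries the remaining codons. Readthrough should be rare without a suppressor, and polarity is no concern in a stand-alone gene. However, a ribosome could restart, or initiate independently, at an in-frame ATG, GTG or TTG near the stop. That could yield up to 90 − 21 = 69 residues from beyond it, possibly enough to inhibit transcription. I don't know that this happens, but nothing stated excludes it, and a 20-codon construct would look null simply because I had removed the relevant DNA. So I need the entire mutant gene, without codon optimization, which could erase or create an internal ribosome-binding site.

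What about the tag? Fused directly to residue 20, HA would create a peptide the mutant never makes. Placed after codon 90, it leaves that peptide unaltered and marks any downstream product. The tagged wild type will show whether HA is tolerated at that end.

Could the assay create activity that the mutant lacks? The parent has no suppressor, but many E. coli laboratory strains carry an amber suppressor, which would matter if this stop is TAG. Induction could also magnify a trace product, so repression would put the null in doubt without proving activity in the original bacterium.

I would therefore compare three plasmids in your usual vector: empty vector, the native wild-type gene, and the identical full-length gene carrying the exact codon 21 stop. Both inserts should keep their native translation-initiation region and have HA after codon 90. My two precautions are to use a suppressor-free reporter strain and to run an anti-HA blot suited to very small proteins.

I expect the wild type to cut the signal to about a third and the mutant, more likely than not, to match empty vector, though I cannot be sure without the sequence. If it does, with no shorter tagged product, I would treat it as a null and order the plates.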